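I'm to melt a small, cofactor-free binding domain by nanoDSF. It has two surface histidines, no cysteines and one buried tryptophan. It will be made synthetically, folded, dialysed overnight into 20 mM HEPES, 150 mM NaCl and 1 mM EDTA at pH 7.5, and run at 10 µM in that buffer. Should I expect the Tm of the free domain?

The missing reducing agent would catch most eyes, but without cysteines there are no disulfides to scramble.

I am assuming that nothing rides along with the protein, and a rider that favours the fold would make it melt late. Histidines at this pH can collect stray zinc even on an ordinary domain, which would normally send me to compare untreated and Chelex-treated portions. But the metal has to be available. This sample will sit overnight in a hundredfold excess of EDTA and then be melted in it. EDTA binds zinc far more tightly than a chance pair of surface histidines does, leaving essentially none for them.

So I expect the free domain's Tm in this buffer, though only the measurement will give the number. I'll run the dialysed stock directly in triplicate and report the mean with the full buffer composition.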